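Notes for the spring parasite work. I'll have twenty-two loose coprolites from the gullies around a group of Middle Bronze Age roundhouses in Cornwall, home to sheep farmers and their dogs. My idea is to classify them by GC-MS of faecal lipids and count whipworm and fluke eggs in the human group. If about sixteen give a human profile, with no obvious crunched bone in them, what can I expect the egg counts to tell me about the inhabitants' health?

On that plan, I can expect to learn which eggs were at the site. Saying whose they were takes more. Coprolites that lipids identify as human at British Bronze Age and Neolithic settlements can yield a great deal of dog DNA, sometimes with hardly any human DNA. They might be dog droppings, or the DNA might come from a meal, the soil or handling. With dogs around these houses, I could end up giving the farmers their animals' parasites, and a lack of crunched bone doesn't protect me.

I can't predict how many of the sixteen would conflict, since knowing that it happens gives me no rate. So I need host DNA from all of them.

First, I must ask the diggers to bag the gully fill next to each find. Then I'll pare off each specimen's surface and divide the interior between lipids, DNA and microscopy, so that the results refer to the same material. I'll have the interior, the fill and a blank shotgun sequenced, at about 2–4 million reads to begin with. For each, I'll tabulate dog and human reads and check the two sets separately for ancient damage.

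I should fix my rules before I see any eggs:

- If human reads are damaged and dog reads are scarce, I accept the lipid call.
- If dog reads are undamaged, or about as common in the blank, I suspect contamination.
- If the fill is as rich in dog reads as the specimen, I record the producer as unresolved, because gullies can collect faeces too.
- If there are hardly any host reads, I state that the attribution depends on lipids only.
- If damaged dog reads are far above the human reads and both controls, I favour a dog.

For that last group I'll publish the lipids and DNA side by side, label the specimens possibly canine and keep their eggs out of the inhabitants' infection figures.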